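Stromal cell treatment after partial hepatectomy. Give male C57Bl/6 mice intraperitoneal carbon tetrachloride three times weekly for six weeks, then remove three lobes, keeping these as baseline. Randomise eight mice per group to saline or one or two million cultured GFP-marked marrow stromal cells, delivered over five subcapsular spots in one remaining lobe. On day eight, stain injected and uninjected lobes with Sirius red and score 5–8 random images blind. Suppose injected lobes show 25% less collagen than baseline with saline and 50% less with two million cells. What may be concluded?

Your saline result shows how much changes without cells. Fibrosis regresses once carbon tetrachloride stops, and regenerating tissue dilutes the existing scar, so crediting the whole 50% fall to treatment would overstate it. The randomised saline group accounts for that background, along with needle injury and any inherent difference between resected and remaining lobes.

I also considered whether the injected cells could dilute the stain simply by occupying space. They would need to add roughly half again to the sampled tissue area. Two million cells amount to only a few microlitres, roughly, in a lobe of hundreds, so this is implausible unless your fields cluster on the deposits, which GFP can reveal. Extra regeneration could contribute, however, because Sirius red measures collagen per area and cannot distinguish that from greater degradation or reduced deposition.

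Provided the difference holds across mice, you may conclude that two million cells reduced collagen staining in the injected lobe by day eight beyond spontaneous recovery. The benefit is 25 percentage points of baseline, or about one-third less collagen than with saline (0.50 versus 0.75). Your uninjected lobes will show whether it extends beyond the treated lobe, and the one-million group whether it depends on dose. Mechanism and improved liver function remain unestablished.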